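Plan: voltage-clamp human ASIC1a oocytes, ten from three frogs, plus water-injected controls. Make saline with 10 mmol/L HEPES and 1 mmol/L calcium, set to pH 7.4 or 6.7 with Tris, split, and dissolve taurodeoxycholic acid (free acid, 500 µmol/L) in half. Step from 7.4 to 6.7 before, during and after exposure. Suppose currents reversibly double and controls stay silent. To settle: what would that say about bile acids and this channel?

The step I would look at is adding the free acid after setting the pH. Taurodeoxycholic acid is a strong sulfonic acid, so it releases essentially 0.5 mmol/L of protons. That sounds small beside 10 mmol/L HEPES, but with a pKa near 7.5, only about 1.4 mmol/L of the HEPES is in its basic form at pH 6.7. You would reduce that to about 0.9 mmol/L, taking the pH to roughly 6.5. Tris helps little because it is already almost fully protonated.

That shift falls on the steepest part of ASIC1a's activation curve. Taking a rough midpoint of pH 6.5 and a Hill coefficient of 3, activation rises from about 20% to 50%, which is enough to explain the whole doubling. Your holding solution would also fall, to about 7.3. This might add some steady-state desensitization, but you cannot count on it cancelling the increase. The artefact would reverse on washout, and water-injected oocytes would stay silent because they lack the channel.

As planned, the doubling would not show that bile acids modulate ASIC1a, because the extra acidity alone should produce an effect of about that size. Real potentiation could be present too, but you could not separate it. Use sodium taurodeoxycholate or readjust the pH after dissolving the acid, and confirm that both pairs of final solutions match within about 0.02 unit. Also test bile-free saline at the measured pH of your original mixture. An increase that survives pH matching would support reversible potentiation by this bile acid.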